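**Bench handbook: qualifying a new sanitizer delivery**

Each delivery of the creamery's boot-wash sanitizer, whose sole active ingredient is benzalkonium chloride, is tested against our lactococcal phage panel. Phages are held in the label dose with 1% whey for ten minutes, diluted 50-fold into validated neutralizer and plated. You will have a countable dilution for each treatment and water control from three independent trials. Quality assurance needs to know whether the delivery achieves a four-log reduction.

Plaque loss can exaggerate kill when a sanitizer clumps infectious phages, as polymeric biguanide can. Such products need their titers compared across times and dilutions before any figure is issued. This delivery contains only benzalkonium chloride, which gives consistent inactivation curves, so use the ordinary calculation.

1. Calculate plaque-forming units per mL as plaques × 50 ÷ (mL plated × dilution). The factor of 50 accounts for the transfer into neutralizer.
2. Confirm that the water control contains at least 10⁷ per mL, because the assay needs enough range to show a four-log drop.
3. Take log₁₀(control titer ÷ treated titer) for each trial. Using the matched control allows for losses caused by handling alone.
4. Report the mean and spread of the three values as log inactivation, so that readers can judge repeatability.
5. Compare each isolate with the four-log requirement separately, since pooling could hide a tolerant phage.

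The plates already counted are sufficient. Record the verdict with the lot number, dose and contact time, and send it to quality assurance.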